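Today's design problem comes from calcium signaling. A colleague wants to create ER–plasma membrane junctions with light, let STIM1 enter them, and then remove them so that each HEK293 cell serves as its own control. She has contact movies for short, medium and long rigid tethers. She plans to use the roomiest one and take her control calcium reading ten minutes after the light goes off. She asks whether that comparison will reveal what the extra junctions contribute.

First establish how much induced contact remains at ten minutes. Her long tether should build junctions fastest and make them largest, but it should also lose them most slowly and retain the most. Her control may still contain the very junctions she is testing. Reasoning that a longer tether dilutes its partners and releases sooner would falsely reassure her.

Take cells matched for expression and light, and fit each contact-area decline to A(t) = P + (A_peak − P)exp(−k_off·t). Let the data determine P. With baseline A₀, calculate (A(10) − A₀)/(A_peak − A₀), using time in minutes. Even a spacerless tether needs several minutes to recover halfway after dim light. If the plateau itself is high, a slightly longer wait will not help.

Can she simply use the shortest? Narrow gaps largely exclude STIM1, so she must image STIM1 itself. MAPPER labels narrow and wide junctions alike and cannot settle this. She should choose the shortest tether that admits STIM1 and verify recovery. If none does both, she should take her control reading before illumination.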